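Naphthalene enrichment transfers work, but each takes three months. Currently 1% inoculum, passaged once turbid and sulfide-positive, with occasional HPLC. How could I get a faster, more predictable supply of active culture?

Raise the inoculum to 10 to 20% and transfer while the culture is still active. Regrowing from 1% takes nearly seven doublings, against just over three from 10%, so this could roughly halve the wait. Turbidity and a positive sulfide test also persist long after growth stops, so you may be passaging starved cells.

1. Measure sulfide quantitatively each week by the methylene blue assay, subtracting the starting value. Expect up to 6 moles per mole of naphthalene, and use HPLC to confirm consumption before transfer.
2. Transfer while sulfide is climbing steadily, typically after 3 to 5 mM has formed. Swirl first and include the precipitate, since cells attach to it.
3. Supply about 1.5% (w/v) naphthalene in heptamethylnonane, at 2 to 5 mL per 100 mL of medium with 20 mM sulfate, for a steady, nontoxic dose.
4. Use prewarmed, fully reduced medium, and incubate bottles on their sides to enlarge the interface.
5. Stagger three lines about two weeks apart, keeping each parent until its daughter is active.

If you mainly need biomass, keep a larger bottle and replace a third to half of the medium whenever sulfide nears 5 mM, topping up naphthalene as needed. Should growth stall with substrate remaining, strip sulfide with N2/CO2 and check the pH. Avoid adding lactate or yeast extract for speed, as they favour other organisms.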